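Dear student,

Anyone counting sensory cells in cultured inner-ear tissue would assume that each stained hair bundle has a cell beneath it. But the drug cisplatin can destroy the body and leave the bundle, so survival looks slightly better than it is until the bodies are stained too. Finding a durable part doesn't establish that the whole is there.

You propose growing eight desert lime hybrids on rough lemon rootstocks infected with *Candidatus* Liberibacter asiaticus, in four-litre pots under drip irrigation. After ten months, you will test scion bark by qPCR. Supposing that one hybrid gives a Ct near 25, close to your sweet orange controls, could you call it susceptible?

You too would be inferring something alive from a part that can outlast it, which inflates the count. DNA is your bundle, and a multiplying population is your cell body. Your marker can also move, since the rootstock probably feeds bacteria upward, and qPCR counts them living or dead. You could lose a resistant parent that way.

So no, you couldn't. Stems on infected stocks occasionally read that strongly while the leaves stay negative and the budwood passes nothing on. Mark the hybrid unresolved, and test its leaves over two years. Graft apical budwood onto healthy sweet orange, checking the recipients at 12 and 24 months. Finally, cut back to 5 cm above the union and test the regrowth after 30 days. If only your controls turn positive, report "apparently resistant, with bacterial DNA in stems" and keep monitoring.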